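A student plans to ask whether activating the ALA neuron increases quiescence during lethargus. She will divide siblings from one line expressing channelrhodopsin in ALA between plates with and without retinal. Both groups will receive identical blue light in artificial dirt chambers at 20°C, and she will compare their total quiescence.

**1. When can totals mislead in work on ALA?**

They can mislead when strains differ in background. The *ceh-17(np1)* stock IB16 can resemble N2 because its background covers a deficit, which is why it needs genotyping, bout analysis and outcrossing.

**2. Could that happen between her groups?**

No. They are siblings from a single line, so background variants do not differ systematically between them.

**3. What should she do?**

She needs no extra crosses. She should compare total quiescence with and without retinal, as planned.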